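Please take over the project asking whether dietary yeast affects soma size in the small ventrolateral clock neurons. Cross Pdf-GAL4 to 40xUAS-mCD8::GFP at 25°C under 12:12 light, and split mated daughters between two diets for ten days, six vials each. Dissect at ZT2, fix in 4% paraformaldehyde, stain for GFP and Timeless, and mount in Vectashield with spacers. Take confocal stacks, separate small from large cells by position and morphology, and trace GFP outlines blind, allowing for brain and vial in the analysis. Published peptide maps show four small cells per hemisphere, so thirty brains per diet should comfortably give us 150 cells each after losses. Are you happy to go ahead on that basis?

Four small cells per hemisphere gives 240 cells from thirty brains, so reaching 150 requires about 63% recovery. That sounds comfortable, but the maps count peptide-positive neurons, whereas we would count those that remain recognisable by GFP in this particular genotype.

Is there a reason for those counts to differ much here? They can differ badly when a driver reproduces only part of a peptide's expression and has never been checked in the cells of interest. Our driver is Pdf-GAL4, however, whose labelling of the four PDF-positive small neurons is well established in both sexes. The expected eight cells per brain therefore rests on the driver's own pattern as well as the map. Using daughters costs us nothing, and staining the membrane GFP should give clear outlines. We could lose over a third of the cells to damage or overlap and still reach the target.

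The comparison itself also looks sound. A fixed dissection time controls daily structural changes, spacers prevent flattening, and the analysis allows for shared brains and vials. Timeless is likely to be weak two hours after lights-on, but position and morphology identify the cells without it.

I would go ahead as planned with thirty brains per diet, simply noting the number of traceable small cells per hemisphere as we score them.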